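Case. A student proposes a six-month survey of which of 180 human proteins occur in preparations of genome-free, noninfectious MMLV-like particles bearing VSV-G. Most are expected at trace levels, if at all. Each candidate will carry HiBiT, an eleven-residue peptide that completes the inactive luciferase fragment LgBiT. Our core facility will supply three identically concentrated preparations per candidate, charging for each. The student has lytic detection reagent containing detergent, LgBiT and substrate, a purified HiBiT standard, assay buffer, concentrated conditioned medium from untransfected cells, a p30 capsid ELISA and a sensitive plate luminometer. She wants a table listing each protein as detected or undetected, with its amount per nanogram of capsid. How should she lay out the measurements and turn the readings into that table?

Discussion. Because most candidates will lie near the detection limit, the table will depend chiefly on what is taken as zero. LgBiT with substrate gives some light without HiBiT, and sample components can alter that background.

Assay buffer is a poor blank because it lacks everything concentrated alongside the particles. Conditioned medium is better, since it supplies serum proteins and ordinary vesicles. However, it comes from untransfected cells and lacks Gag, Pol if present, VSV-G and the material released by transfection. Lysis exposes LgBiT to all of these in every real sample. If an abundant particle component weakly complements or stabilizes LgBiT, all 180 candidates could exceed the medium blank. That signal would reproduce across preparations and scale with p30, looking just like trace incorporation. This is a risk rather than an established property, but none of the listed materials can test it.

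Copurifying vesicles would matter for a claim of packaging, but the question concerns presence in preparations, so no extra purification is needed. Quenching could distort amounts, although standards made in the right matrix handle that. Neither displaces the missing blank as the main concern, and a few additional preparations cost little beside 540.

She should therefore order independent preparations of the same VSV-G particles with no HiBiT, transfected and concentrated identically, starting with about six and adding one per production batch. Each plate should carry these blanks, a HiBiT dilution series made in untagged particles, and duplicate candidate wells, all matched for p30 input and read after the same incubation.

Subtract the untagged mean, convert the remainder to moles using the curve, and divide by nanograms of p30 in the well. Set the threshold at three standard deviations above the untagged mean, using variation between preparations, and call a protein detected when all three of its preparations exceed it. List those proteins with their mean and spread, and all others as undetected, with the limit per nanogram and any partial positives noted.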